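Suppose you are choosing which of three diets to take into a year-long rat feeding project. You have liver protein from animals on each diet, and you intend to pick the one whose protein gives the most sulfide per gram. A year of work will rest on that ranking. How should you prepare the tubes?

Heat the protein in alkali with no ascorbate. You might expect a reductant to help, but none is needed, and ascorbate in hot NaOH can suppress the very signal you are ranking. Use about 0.5 mg protein in 0.2 M trisodium phosphate, which repeats better than NaOH, with 0.12 M SDS and about 40 mM zinc acetate present from the start. Shake it capped at 95 °C for a full 45 minutes, then assay the washed pellet by methylene blue. Confirm recovery with added albumin before letting this alkali-labile sulfur value choose your diet.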